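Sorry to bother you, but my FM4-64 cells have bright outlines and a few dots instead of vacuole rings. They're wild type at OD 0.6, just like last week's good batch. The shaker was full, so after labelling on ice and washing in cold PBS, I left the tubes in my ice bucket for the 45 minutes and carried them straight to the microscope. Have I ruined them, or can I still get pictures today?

You almost certainly haven't ruined them, and you can have pictures in about an hour. FM4-64 enters the plasma membrane on ice, but endocytosis needs warmth and energy, so your chase hasn't really started. The dots are probably early endosomes that formed as the cells warmed on the slide.

1. Spin the cells at about 3,000 g for a minute and remove the PBS.
2. Resuspend in 1 ml of growth medium at 30°C. Warm PBS won't do, because they need glucose.
3. Incubate in the dark at 30°C for 45 minutes. A heat block or water bath is fine if you flick the tubes occasionally. On the bench, allow 60 to 90 minutes.
4. Spin, resuspend in a little synthetic medium with glucose, and make a fresh slide.

The outlines should fade as the dye passes through dots into rings. If you see rings with some dots remaining, give them another 15 to 20 minutes.

Keep some of the original culture growing meanwhile, if you have any. Should the signal end up too faint, label fresh cells with 20 µM dye in medium for 20 minutes at 30°C, then wash and chase warm.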